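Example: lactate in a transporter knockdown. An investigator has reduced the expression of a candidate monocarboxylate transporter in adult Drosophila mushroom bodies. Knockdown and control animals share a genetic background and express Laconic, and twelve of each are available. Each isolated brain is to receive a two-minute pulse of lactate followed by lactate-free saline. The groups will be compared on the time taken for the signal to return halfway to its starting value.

The choice of preparation follows from the quantity being measured. Insisting on living tissue is an avoidable burden when only relative steady-state levels are wanted, since such differences in adult mushroom bodies can persist through 30 to 45 minutes in ice-cold 4% paraformaldehyde. Here the quantity is a recovery time, defined against each brain's own baseline and peak. It requires repeated readings while transport continues, so conventional live perfusion is appropriate.

1. Dissect in physiological saline at a consistent circadian time, interleaving the genotypes. Anchor each brain in a small chamber and allow a uniform equilibration period.
2. Match the pulse and wash solutions for pH and osmolarity. Measure chamber exchange with a dye, since it must be considerably faster than the recovery of interest.
3. Excite the donor near 458 nm and acquire donor and acceptor images at regular intervals, using the lowest practical illumination.
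4. Record the baseline, apply the pulse and follow the washout until the trace is stable. Choose a lactate concentration that gives a clear response without saturating the sensor.
5. Align the images, remove background and compute R = YFP/CFP for each lobe. R should fall during the pulse, because lactate binding reduces FRET.
6. Calculate the remaining response as F(t) = (Rbase − R(t))/(Rbase − Rstart), where Rbase is the baseline ratio and Rstart is the ratio when washout begins. The half-recovery time is the time at which F reaches 0.5.
7. Compare genotypes with one half-recovery time per brain in each lobe. Use saline-only runs to assess drift.

A longer half-recovery time indicates slower clearance, provided that the groups began washout at comparable levels. Both export and metabolism remove lactate, so the result should be reported as clearance unless further experiments separate the two.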